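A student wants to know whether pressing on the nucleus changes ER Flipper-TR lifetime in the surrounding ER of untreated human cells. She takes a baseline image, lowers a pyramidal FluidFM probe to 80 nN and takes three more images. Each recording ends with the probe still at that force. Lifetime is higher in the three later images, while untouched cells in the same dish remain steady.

1. Most people would first subtract baseline from indented lifetime. What does that measure?

It measures the loading response, which is what she wants.

2. When would this probe complicate the reading?

Withdrawing a pyramid after deep indentation appears to add stress, raising ER and envelope lifetimes further. Recovery measurements therefore favor sharpened cylinders.

3. Does she need to change anything?

No. Every image precedes retraction, so withdrawal cannot have contributed. She should do the subtraction for each cell and report an increase consistent with greater ER tension.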